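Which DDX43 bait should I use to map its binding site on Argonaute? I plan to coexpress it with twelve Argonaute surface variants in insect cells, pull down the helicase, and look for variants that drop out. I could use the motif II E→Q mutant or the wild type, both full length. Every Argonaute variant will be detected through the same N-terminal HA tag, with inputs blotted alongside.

Best answer: People often worry that surface substitutions will spoil antibody recognition, but your shared HA tag takes care of that. Think instead about what a loss-of-binding screen needs, which is a strong starting signal, and whether an inactive enzyme can be trusted to supply it. Breaking an active site may freeze a protein with its partner aboard, or may leave it in a form that the partner binds badly. Loss of activity doesn't tell you which.

For Vasa, E→Q makes a trap. For DDX43, it lowers Argonaute recovery, although the mutant still grips RNA in the presence of ATP. Your reference band would start nearer to background, so a modestly weakened variant could vanish and be scored as an essential contact.

Take the wild type and try to hold the complex with the buffer. Lyse with 1 mM EDTA and no added magnesium or ATP, bind for one hour at 4°C, and wash three times with EDTA still present. Removing the metal needed for hydrolysis may block release. It improves recovery for this pair, though the evidence is thin and gives no size for the gain.

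Before running all twelve, test unaltered Argonaute in that buffer, in one with 5 mM magnesium acetate instead, and in magnesium plus ATP or AMP-PNP, since nucleotide can either support or disrupt a helicase's contacts. Divide the HA signal by recovered DDX43, and screen in the buffer with the best enrichment over a no-bait control.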